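A well holding ethidium dye and no DNA at all can grow dimmer when you add certain polymers. That is awkward, because we use dimming to show that a polymer has wrapped up DNA and shut the dye out. Subtract only a dye blank, and you overestimate the exclusion.

Now picture a mouse with a spinal injury and no alpha-synuclein. It can walk worse than a normal injured mouse while having more surviving nerve fibres, probably because they lack dopamine drive. Judge by walking, and you miss the protection.

The mechanisms differ, but each time our manipulation has a second route to the number we record.

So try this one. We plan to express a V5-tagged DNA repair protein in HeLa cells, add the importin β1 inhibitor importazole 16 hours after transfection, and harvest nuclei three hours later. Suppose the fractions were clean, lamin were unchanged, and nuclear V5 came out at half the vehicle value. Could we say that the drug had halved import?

Ask who provides the protein. The inhibited cells do, and whenever a treatment can touch the provision of a signal, it has that second route. Importazole is our polymer or our missing gene, and the nuclear band is our fluorescence or our walking. If less protein is around, we will blame transport for too much of the loss, and long-lived lamin may give no warning.

And importazole can lower the overall level of a transiently expressed protein in just three hours. Even the cytosolic band may fade while import is blocked. So measure that fraction too, and run a non-nuclear V5 protein from the same promoter through both treatments. If cytosolic signals also halve, reduced abundance could explain everything. If they fall much less, and the control's nuclear background holds, across at least three experiments, you can infer impaired import. Laboratories don't all find this decline, and your control may not share your protein's response, so blot whole lysates of both, with drug and with vehicle.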